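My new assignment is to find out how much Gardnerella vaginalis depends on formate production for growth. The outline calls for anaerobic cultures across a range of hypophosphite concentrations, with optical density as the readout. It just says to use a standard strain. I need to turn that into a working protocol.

Use UPII 315-A, and establish that it is secreting formate before adding inhibitor. That goes at the top of my protocol, because most readers will take "standard" to mean the type strain, ATCC 14018. That strain puts out no detectable formate in anaerobic broth, and hypophosphite reduces its growth less than it does that of UPII 315-A. I could end up dismissing the pathway for the whole species on the strength of a poorly chosen representative.

For the preliminary run, I will incubate three untreated cultures anaerobically in the assay medium for 48 h at 37°C. I want healthy OD600 values and supernatant formate clearly above the sterile medium background. If the group prefers a local isolate, it can qualify by growing well and secreting formate alongside this control.

I should also save supernatants from the dose series, since turbidity alone cannot tell me whether formate production has fallen. I will request UPII 315-A today and write both growth and formate measurements into the protocol.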